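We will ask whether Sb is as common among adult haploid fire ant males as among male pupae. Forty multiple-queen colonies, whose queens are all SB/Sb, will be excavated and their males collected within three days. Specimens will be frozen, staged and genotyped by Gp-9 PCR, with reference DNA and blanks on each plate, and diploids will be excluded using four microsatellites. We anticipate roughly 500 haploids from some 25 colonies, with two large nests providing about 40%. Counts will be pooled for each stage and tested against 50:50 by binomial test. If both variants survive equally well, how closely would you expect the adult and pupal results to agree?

The binomial test assumes independent draws with a common probability. Nestmates often violate this, because colonies differ in allele frequency, and two nests supplying 40% of the sample would then be serious. Here, however, every queen is SB/Sb, and fire ant workers are sterile. Each haploid male comes from a separate meiosis with a one-half chance of receiving Sb, whichever queen or nest produced him. With fair segregation and equal survival, relatedness adds no extra variance, and it does not matter if adults and pupae come from different nests. Clustering would require colony-specific transmission or survival, which would itself be a biological departure from the null.

The ploidy screen relies on diploids being heterozygous somewhere, which matters because most males in such colonies are diploid. With reasonably variable markers, roughly 1% might be homozygous at all four, and Gp-9 heterozygosity would expose about half of those. The remainder could tilt the result towards SB by a few percentage points at most, and similarly in both stages, so the comparison should be little affected.

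The two stages should therefore agree within ordinary sampling error, both lying near 50% Sb. With about 250 haploids per stage, each proportion has a standard error of 3.2 percentage points, and their difference has one of 4.5. A gap of around three points would be typical, and about 95% of outcomes would fall within nine points, somewhat more if the stages are unevenly sampled. Pooling is sound, and the stage difference itself is best tested directly with a two-by-two comparison.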